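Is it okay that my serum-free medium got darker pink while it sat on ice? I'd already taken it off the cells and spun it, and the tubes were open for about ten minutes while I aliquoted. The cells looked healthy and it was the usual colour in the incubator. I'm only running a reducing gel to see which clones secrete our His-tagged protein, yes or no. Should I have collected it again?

Yes, that's fine, and you don't need to collect it again. The medium is buffered with bicarbonate, which depends on the CO2 in the incubator. In open tubes the CO2 escapes, the pH rises and the phenol red turns a darker pink. Your cells were already out of the picture, and a short, mildly alkaline spell on ice won't affect a yes or no answer on a reducing gel.

Add your reducing sample buffer as usual, heat for about 5 minutes at 95 °C and load the same volume for each clone, typically 15 to 20 µl. Freeze the spare aliquots tightly capped.

If you have them, run medium from untransfected cells and a known His-tagged protein alongside, so you can tell a real band from background and a negative clone from failed detection. An anti-His blot is the safer readout, since Coomassie on neat medium usually shows only strong producers. If everything looks blank, concentrate an aliquot about tenfold with a spin filter or TCA precipitation before discarding any clones.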